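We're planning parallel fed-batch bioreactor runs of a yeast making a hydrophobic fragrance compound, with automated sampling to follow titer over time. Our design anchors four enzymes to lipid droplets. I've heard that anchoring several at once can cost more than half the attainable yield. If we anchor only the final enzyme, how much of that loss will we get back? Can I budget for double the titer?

Don't budget for it yet. Where the penalty occurs, switching to the best single fusion removes it, because that strain is the benchmark for the loss. That can mean more than doubling yield for prodeoxyviolacein in Saccharomyces cerevisiae with enlarged droplets and Erg1- and Tgl1-derived anchors. But results conflict between labs, and neither outcome is known to be the norm. With yeast sterols, several anchors can match or narrowly beat one, so you may have nothing to recover. The final enzyme is also just the best first bet, since it usually has the most hydrophobic substrate.

Build that fusion first, screen the other three individually and verify localization by microscopy. Then assign three reactor runs each to the parent, the strongest single fusion and the four-anchor strain. Match promoters, gene copies and feeding. Subtract the four-anchor titer from the single-fusion titer to get your recoverable amount, which a comparison with the parent alone would never reveal.

Base the budget on the single fusion's measured titer, and move to four anchors only if they deliver more.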